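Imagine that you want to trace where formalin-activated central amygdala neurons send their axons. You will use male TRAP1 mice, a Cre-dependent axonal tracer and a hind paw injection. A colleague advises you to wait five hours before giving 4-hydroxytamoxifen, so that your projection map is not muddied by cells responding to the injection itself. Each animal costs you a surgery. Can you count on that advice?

Yes, you can. In these mice, with this injection, a five-hour delay leaves saline labeling near the unstimulated baseline and formalin labeling well above it. At two hours, saline alone adds labeled cells, and you would risk tracing their axons along with the ones you want. You will still have baseline labeling, so give your saline animals the same tracer and the same delay. Then inject the paws at nine in the morning, and give the 4-hydroxytamoxifen at two in the afternoon.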